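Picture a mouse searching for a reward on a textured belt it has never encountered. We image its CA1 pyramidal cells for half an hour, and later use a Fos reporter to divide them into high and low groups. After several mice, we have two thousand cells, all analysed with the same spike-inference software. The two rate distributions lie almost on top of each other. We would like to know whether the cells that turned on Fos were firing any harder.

You may be tempted to say no. But what have you assumed? You have assumed that a spike buys the same amount of light in either group. In slices, it buys less in a Fos-induced CA1 cell. The transient has a similar time course, and the cell has similar intrinsic electrical properties, so nothing warns you. And if each spike buys less light, reaching the same signal takes more spikes, or spikes in a different pattern. Adding cells only narrows the error bars around a biased answer.

So how do we find the exchange rate? First, cut slices with the same indicator and expression method, and image induced and non-induced neighbours in current clamp.

Second, make them fire known numbers of spikes, including bursts. At every count, compare the peak, the integral and the decay of ΔF/F.

Third, divide the integral per spike in the high group by that in the low group. Call this g. Everything hangs on this number, and you have to measure your own.

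Fourth, provided the responses are roughly linear, take the high-to-low ratio of integrated ΔF/F per second on the belt and divide it by g. Suppose, just for the arithmetic, that the ratio is one and g is five-sixths. That means twenty percent more spikes. Carry the uncertainty between animals through the division, and quote a range if g shifts with spike count.

Fifth, make your calibration traces as noisy as your live recordings and feed them to the software. What fraction of each group's spikes comes back? Small events may drop below threshold and worsen the loss.

Finally, report transient rate, amplitude, duration and integral separately, since counting events will miss a difference that lies in their length.

Keep in mind that the evidence is thin, comes from young tissue in one reporter line, and has no known mechanism. In a running mouse, only electrical recording can settle number versus pattern.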